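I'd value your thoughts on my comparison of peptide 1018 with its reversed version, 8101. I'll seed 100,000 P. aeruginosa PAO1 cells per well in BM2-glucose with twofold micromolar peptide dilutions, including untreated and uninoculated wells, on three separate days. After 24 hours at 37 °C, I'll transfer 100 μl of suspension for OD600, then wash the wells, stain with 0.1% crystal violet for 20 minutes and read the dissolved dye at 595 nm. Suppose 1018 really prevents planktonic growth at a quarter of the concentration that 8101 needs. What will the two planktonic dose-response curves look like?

The main thing to weigh is whether turbidity will track growth well enough. OD600 counts dead cells and debris as well as living bacteria, but your inoculum is only roughly a million cells per millilitre, around the reader's detection limit. Reaching visible turbidity takes something like a hundredfold multiplication, so inhibited wells will look blank whether the cells are dead or merely arrested. Clumping or attachment could alter readings at partially inhibitory doses, but is unlikely to make a grown well look clear across two dilutions.

The peptides could also scatter light themselves, since cationic, hydrophobic peptides can aggregate in phosphate-rich BM2. To hide inhibition, that haze would have to rival a grown culture, which should read several tenths of an OD unit. At a few tens of micromolar there is only roughly 0.05 mg/mL of peptide, so I would expect hundredths at most, with perhaps more at the highest doses. Including the peptide series in your uninoculated wells will let you subtract it. The crystal violet comes after the transfer and cannot affect this reading.

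You should see two curves that start near the untreated OD and fall fairly steeply to around the blank, with 1018 dropping about two twofold dilutions before 8101. If 1018 prevents growth at a concentration C, 8101 will still allow growth at C and 2C and reach baseline at 4C. Either endpoint may move by a dilution between days, and the top doses may show a slight upturn, but the roughly fourfold separation should be clear.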